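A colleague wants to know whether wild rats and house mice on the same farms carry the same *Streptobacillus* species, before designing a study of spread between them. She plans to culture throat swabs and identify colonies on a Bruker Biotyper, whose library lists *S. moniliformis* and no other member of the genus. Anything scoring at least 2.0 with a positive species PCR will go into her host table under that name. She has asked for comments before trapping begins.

The identification step needs changing, because it could make two species look like one shared between hosts. With this library, a sister species can score at least 2.0, just as true *S. moniliformis* does. Supposedly specific 16S PCRs can also amplify relatives, so her second test could endorse the mistake. The false match is documented for one sister lineage on library DB 5627, and its reach beyond that is unsettled.

Above all, she should let sequences supply the names in her table.

1. Record high scorers as "*Streptobacillus* sp." Keep plausible low scorers too, as a poor score doesn't exclude the genus.
2. Sequence about 1,480 bases of 16S and compare with type strains. True members should show 99.8–100% identity to *S. moniliformis*, and sister lineages roughly 98–98.6%. A 97% or 98% cutoff could merge the very species she needs to distinguish.
3. Concatenate *groEL*, *recA* and *gyrB*, and build a maximum-likelihood tree with 100 bootstraps, including type strains and confirmed isolates. Name an isolate only if it falls inside that species' cluster.
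4. For doubtful isolates, calculate genome-wide average nucleotide identity against the type strain in both directions. The species boundary is 95–96%.

Labs have had differing results, so she should also check her own system by sequencing 16S from several high scorers alongside a confirmed control. If all match at 99.8% or more, those calls stand, though she won't have shown that the library rejects sister species. If one branches apart while the control matches, it stays "sp." pending the tree or genome comparison. That would expose a wrong call without explaining it.

A dendrogram of spectra can flag outliers, and she can add confirmed spectra to the library, but neither is a proven fix and both need validation on independent isolates. She should go ahead with trapping and compare hosts using sequence-confirmed names.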